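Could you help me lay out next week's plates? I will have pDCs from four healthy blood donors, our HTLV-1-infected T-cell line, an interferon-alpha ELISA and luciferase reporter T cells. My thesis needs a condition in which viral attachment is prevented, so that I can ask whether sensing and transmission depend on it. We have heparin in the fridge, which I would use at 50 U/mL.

Most people would add the heparin and label those wells blocked. Expect more interferon and more pDC contacts instead, with no detectable change in transmission. The cause is unknown, and the finding apparently comes from one line, so test yours.

Compare each donor's interferon with and without heparin, and measure transmission separately. Include the envelope's receptor-binding domain in both assays. Also test heparin on pDCs given a TLR7 agonist. Blocked sensing requires lower interferon with that response intact, and blocked transmission requires lower transmission. Build your blocking condition around the receptor-binding domain.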